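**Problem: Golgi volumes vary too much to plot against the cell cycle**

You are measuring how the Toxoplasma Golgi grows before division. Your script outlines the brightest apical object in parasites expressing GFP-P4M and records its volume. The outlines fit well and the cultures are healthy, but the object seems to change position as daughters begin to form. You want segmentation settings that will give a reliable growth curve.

**Likely cause:** The script may be measuring two different structures. Strongly expressed P4M induces an apical cluster of small vesicles carrying dense granule cargo, probably by sequestering PtdIns4P. When division starts, the probe shifts to the Golgi while the cargo cluster stays. No threshold can correct this, and healthy cultures do not exclude it.

**Check:** Stain for the granule protein GRA3 and the trans-Golgi marker TgSORTLR, including parasites that carry no probe. From the GRA3 channel, score granules as dispersed, clustered or absent in at least 50 vacuoles per condition in each of three replicates. Note the division stage. An object that overlaps GRA3, largely misses TgSORTLR and rarely has a counterpart in probe-free parasites is probe-induced.

**Remedy:** Rebuild the volume curve from TgSORTLR in probe-free parasites. If you also need the lipid signal, use the weaker binder GOLPH3 or dim P4M cells. Group them by total fluorescence and retain the range with control-like granules. Expect a stack beside the nucleus and small apical puncta.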